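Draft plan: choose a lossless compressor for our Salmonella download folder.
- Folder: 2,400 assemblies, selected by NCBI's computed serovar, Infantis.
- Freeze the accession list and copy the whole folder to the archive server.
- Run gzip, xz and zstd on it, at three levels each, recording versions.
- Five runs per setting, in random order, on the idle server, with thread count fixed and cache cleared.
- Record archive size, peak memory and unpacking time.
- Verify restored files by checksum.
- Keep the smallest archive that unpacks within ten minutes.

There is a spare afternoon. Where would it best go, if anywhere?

What you will measure is the size of each archive, the memory used and the time taken to unpack it, for this folder on the archive server. What you want to know is which setting stores this folder most compactly while unpacking there within ten minutes. Very little has to be assumed between the two, because you are testing the whole collection on the machine that will hold it.

The computed serovar could be wrong for some assemblies, which would matter for a biological claim about Infantis. Here, a mislabelled genome is still a file you need to store, and the frozen accession list ensures that every compressor gets the same input. Retyping the assemblies would not help you choose.

Timing could be distorted by cached data, competing jobs or unequal threading, but you clear the cache, use an idle server and fix the thread count. Random order spreads any drift across settings, and five runs will show whether a candidate sits uncomfortably near the limit. Checksums establish that the restored files match the originals, so even losslessness is directly verified.

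The genomes will be very similar, and compressors that can look back across a whole assembly of roughly five megabases may gain a great deal. That advantage is a real property of your folder, so it belongs in the result. Further tuning of windows or file order might shrink the archive more, but your rule picks the best of nine practical settings, and you have named no storage target that they might miss. Likewise, the winner might differ for a mixed collection of bacteria, but you are not choosing for one.

The spare afternoon is best spent on other work. Run the comparison as drafted and keep the smallest archive that meets your time limit.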